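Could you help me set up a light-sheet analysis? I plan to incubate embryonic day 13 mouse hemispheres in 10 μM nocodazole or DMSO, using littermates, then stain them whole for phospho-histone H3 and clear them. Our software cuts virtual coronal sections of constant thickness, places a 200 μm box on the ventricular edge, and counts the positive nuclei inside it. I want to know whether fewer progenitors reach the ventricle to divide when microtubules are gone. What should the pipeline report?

Have it report the length of the ventricular edge along with the count. In cerebral wall slices from mice of this age, 10 μM nocodazole thins the wall and makes that edge, the apical surface, about 1.2–1.3 times longer. An unchanged population of mitoses then reads about 20% lower per unit length. Your box stays 200 μm wide whatever the tissue does, so it hides the change. Findings vary among labs, and hemispheres may expand less than cut slices, so get the figure from your own volumes.

1. Choose matched coronal planes in the treated and DMSO hemispheres that you will count.
2. Mark the same two anatomical landmarks in every plane, and trace the apical surface between them, following its curve.
3. Divide treated length by littermate DMSO length to obtain the expansion factor.
4. Count apical phospho-histone H3-positive cells and express them per 100 μm.
5. If the surface is longer, multiply the treated density by the factor, leaving the DMSO density alone. Suppose the factor is 1.15 and the treated density is 8.0. You would compare 9.2 with the control.
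6. Export raw density, factor and corrected density together.

You may ask whether this is certain to recover the true number of mitoses. You can rely on the geometry: the same cells spread along a longer edge give a lower density, and tracing shows whether your edge is longer. The multiplication is a workable estimate along one axis only. Any spreading perpendicular to your virtual sections also leaves fewer cells in each one, and the traced length misses it. A small remaining deficit could therefore conceal an unchanged or even increased number of mitoses.

Build the tracing into the pipeline before running the batch, and don't claim impaired migration on a small corrected deficit alone.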